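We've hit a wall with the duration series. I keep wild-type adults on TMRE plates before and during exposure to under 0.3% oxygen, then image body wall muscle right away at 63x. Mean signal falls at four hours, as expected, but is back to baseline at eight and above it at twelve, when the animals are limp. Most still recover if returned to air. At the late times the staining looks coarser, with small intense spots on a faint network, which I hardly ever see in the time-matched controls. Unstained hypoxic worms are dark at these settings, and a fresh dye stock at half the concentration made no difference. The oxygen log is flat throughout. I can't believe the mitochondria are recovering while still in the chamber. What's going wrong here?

Most likely the bright spots are mitochondrial protein aggregates, inflating your mean while the network itself stays depolarized. They form during severe hypoxia, even in wild-type worms that can still recover, and TMRE stains them. I wouldn't read the late rise as recovery. These are the causes I'd consider, in order:

1. Aggregates are being counted as potential. In background-subtracted single slices, outline the mitochondria generously, detect compact bright spots with the same settings for all groups, expand them by about one resolution width and remove them. Report the remaining median per worm relative to matched controls, with spot counts and excluded area separately. Compare with and without exclusion to see how much of the rise they explain.

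2. Your measurement may be selecting the spots. Hypoxia also fragments and swells mitochondria, and if you threshold on TMRE, dim ones drop out of the mask while the brightest remain. A shrinking mask area alongside a rising mean would give this away. Maximum projections favor spots too. For new runs, build the mask from a muscle mito-GFP marker, still excluding spots. Polarized fragments can resemble aggregates, so check your detection in an aggregate reporter strain.

3. Some mitochondria may repolarize during mounting. A few minutes in air is enough, and the rebound could differ after longer exposures. Plot intensity against time since opening the chamber, and compare with slides sealed under low oxygen.

4. Loading may change with exposure time. Worms on dye plates can keep accumulating TMRE, and limp animals may clear it poorly. Preload everyone equally, then compare dye-free and dye-containing plates during hypoxia.

Your controls already argue against autofluorescence and an oxygen leak, and the half-concentration result makes quenching less likely.

Do the reanalysis first, since it costs no worms, and check the spots for saturated pixels while you're there. Then run just four and twelve hours with mito-GFP, with and without FCCP, starting around 50 µM, alongside air controls to confirm that it works. The network signal should collapse. Spots that persist aren't reporting potential, but fading doesn't rule out aggregates, since it's unknown whether their staining depends on potential. If the spots can't be separated from the network, limit TMRE to the early times and use morphology and an ATP reporter for the later ones.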